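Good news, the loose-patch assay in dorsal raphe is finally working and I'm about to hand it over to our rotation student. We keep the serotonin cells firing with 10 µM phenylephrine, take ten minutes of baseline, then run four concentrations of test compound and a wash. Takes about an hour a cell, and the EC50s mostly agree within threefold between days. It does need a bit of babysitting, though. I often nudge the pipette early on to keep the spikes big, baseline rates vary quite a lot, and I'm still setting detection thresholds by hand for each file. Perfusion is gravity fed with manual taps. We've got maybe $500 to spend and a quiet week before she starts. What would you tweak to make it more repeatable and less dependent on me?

I'd spend the week on stable flow, automatic detection and written acceptance rules. Threefold agreement is a workable start, so keep the basic assay.

Script the detection first. Band-pass at roughly 300 to 3000 Hz, set the threshold at five or six times the noise SD estimated from the median absolute deviation, and plot spike amplitude and rate over time. Check it against your hand-scored files, then freeze the settings. The amplitude plot will help her distinguish real inhibition from a cell drifting away.

Allow nudging only during a settling period, since it can change firing, and restart the baseline after any touch. Reasonable starting criteria are regular firing at 0.5 to 4 Hz, under 10% drift over the last five baseline minutes, and spikes comfortably above threshold. Normalize each cell to its own baseline, and put fresh phenylephrine in one batch of ACSF that supplies every reservoir.

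Spend the money on an inline flow regulator, a small manifold, new tubing and constant-head reservoirs. Aim for 2 mL/min, check bath temperature daily, and time the exchange with dye. Manual taps are fine with a timer and event markers, though pinch valves are worthwhile if switches get missed.

Finally, write a one-page checklist and have her run a reference compound on three or four cells without your help. Wherever she gets stuck is what the checklist is missing.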